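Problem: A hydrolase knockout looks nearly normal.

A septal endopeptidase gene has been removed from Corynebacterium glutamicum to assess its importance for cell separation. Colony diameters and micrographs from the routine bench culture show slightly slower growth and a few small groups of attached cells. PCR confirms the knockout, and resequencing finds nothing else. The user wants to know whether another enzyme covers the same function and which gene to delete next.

Possible cause: The culture may have adapted during upkeep. Around five subcultures can be enough to soften a separation defect, even with no suppressor visible in the genome. This rests on qualitative evidence from a single species, and no correction factor or safe subculture count is known.

Check: Before choosing another gene, obtain the knockout as close to its origin as possible, reconstructing it if nothing was banked then. Bank several independent clones straight away, keeping pinpoint and tacky colonies. Score them immediately on plates, because the sickest may not grow in liquid.

Subculture the clones and wild type five times, or up to the bench culture's total if greater, banking intermediates. Revive the first and last stocks briefly and examine them together. Score colony size, texture and cells per group separately. Use light microscopy with little pipetting, and include the largest clumps. Sequence both stages for secondary mutations, and complement to link the defects to the gene.

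Interpretation: If the first stocks are worse, they best represent the knockout, and both states should be reported with their histories. If the stocks match, the bench culture is usable for those traits. Mildness alone does not establish redundancy.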